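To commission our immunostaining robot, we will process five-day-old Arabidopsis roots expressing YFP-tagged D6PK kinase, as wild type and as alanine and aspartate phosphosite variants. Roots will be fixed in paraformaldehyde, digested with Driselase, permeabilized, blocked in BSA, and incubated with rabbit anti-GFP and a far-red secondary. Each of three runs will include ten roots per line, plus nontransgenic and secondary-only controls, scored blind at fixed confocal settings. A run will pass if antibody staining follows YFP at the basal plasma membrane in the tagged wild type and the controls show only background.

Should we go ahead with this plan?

A bright line at the end of a root cell is not necessarily specific staining, since cross walls can autofluoresce or trap antibody. Here, though, the nontransgenic roots would reveal either effect, including off-target binding by the rabbit primary, and the secondary-only roots would expose a sticky secondary. YFP leaking into the detection channel could also produce perfect agreement, but far-red excitation makes that very unlikely, and the tagged lines would have no comparable antibody signal if it were left to such weak leakage alone.

D6PK is a peripheral membrane protein that cycles quickly, so slow fixation or harsh permeabilization could weaken its basal localization. The YFP in the same cells makes that failure interpretable. Basal YFP without antibody signal points toward digestion, penetration or reagent delivery, while loss of both points toward sample preservation. Some YFP dimming is possible, but it usually survives paraformaldehyde well enough for this comparison. If the protein dispersed and the antibody faithfully followed it, the run would still fail, because the criterion requires basal membrane staining.

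The phosphosite variants could differ in polarity or abundance, and those differences might reflect either biology or unequal retention during processing. That ambiguity would matter for a claim about phosphorylation, but acceptance rests on the tagged wild type alone. The antibody also recognizes the tag, so the substitutions should not alter its binding. Uneven dispensing or an intermittent fault remains possible, although ten roots per line over three runs gives a reasonable chance of seeing a problem large enough to affect routine use. A parallel manual series would mainly help to diagnose a failure that has not yet occurred.

Yes, go ahead as written. The plausible routes to a false pass are already covered, and three passing runs would be good evidence that the robot performs this protocol reliably.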